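A hasty reader, seeing signalling persist after knockdown of the receptor US28, would decide that the receptor hardly matters. In fact, a small fraction of the protein can sustain a strong signal, probably because downstream machinery is nearly saturated. Any response measured on its plateau understates losses in what drives it.

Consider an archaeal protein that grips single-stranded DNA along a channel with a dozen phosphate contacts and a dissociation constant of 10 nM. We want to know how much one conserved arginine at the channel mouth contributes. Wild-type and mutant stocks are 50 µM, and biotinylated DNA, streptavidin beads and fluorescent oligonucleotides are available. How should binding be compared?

A small part is being removed from a strong system, and where strength exceeds what a test demands, its loss scarcely registers. In a customary micromolar pulldown, recovery would follow affinity as poorly as signal follows receptor number, making the arginine seem dispensable. Unlike the receptor assay, however, a pulldown includes washes, which may expose a much faster dissociation rate.

One missing backbone contact can leave a band near full strength, as in UPF1's RNA channel, probably because the others suffice at high concentration. The evidence across laboratories is mixed, and a DNA-binding protein needs its own check. Hold fluorescent DNA near 0.5 nM, titrate each protein from 0.3 nM to 3 µM in a gel shift, and report the ratio of dissociation constants.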